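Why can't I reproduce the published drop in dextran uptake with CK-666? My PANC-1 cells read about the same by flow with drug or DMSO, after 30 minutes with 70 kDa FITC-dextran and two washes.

My first suspect is background from surface-stuck dextran and autofluorescence hiding the real uptake. Two washes is light, and FITC dims in acidic endosomes.

Run DMSO and CK-666 alongside no dextran, dextran on ice, and 50 to 75 µM EIPA to block macropinocytosis. The pattern tells you what to fix:

1. If the ice sample is nearly as bright as the 37°C sample and well above unstained cells, it's background. Wash four or five times in ice-cold PBS, trypsinise briefly, and gate out dead cells, which soak up dextran.
2. If everything is dim and EIPA does little, there's too little uptake signal. Serum-starve overnight, use subconfluent cells, and try 1 mg/ml 70 kDa TMR-dextran, which tolerates low pH.
3. If EIPA works but CK-666 doesn't, suspect incomplete inhibition. Pretreat with 100 µM from a fresh stock for 30 to 60 minutes without serum, since even 2% may let branched actin survive the drug. Keep the drug in and serum out during the pulse, because inhibition reverses within minutes. Loss of ruffles by phalloidin confirms activity. If they persist, try 0.1% serum overnight, then 200 µM for 4 hours in 0.1% if the cells tolerate it. Starve the DMSO controls identically, since starvation itself changes uptake.

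Compare median fluorescence after subtracting the ice control. If flow still shows nothing, image lysine-fixable dextran and measure macropinosome area per cell, since flow also counts uptake by other routes. Check whether the paper used imaging, starvation or growth factor stimulation, as any of those could explain the difference.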